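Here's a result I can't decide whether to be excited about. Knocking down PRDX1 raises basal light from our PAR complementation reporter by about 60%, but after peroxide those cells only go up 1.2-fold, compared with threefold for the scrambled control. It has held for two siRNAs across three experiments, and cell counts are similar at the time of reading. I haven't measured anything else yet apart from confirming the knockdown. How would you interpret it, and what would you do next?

I'd be cautiously excited. My best bet is that losing PRDX1 raises basal oxidative damage and PARP activity, but the blunted response may be peroxide suppressing the readout. Relative to untreated scrambled cells, the knockdown reaches only about 1.9 (1.6 × 1.2) versus 3, so simple reporter saturation doesn't explain it.

I'd consider these explanations, in order:

1. Peroxide hits the knockdown harder. Split-luciferase PAR reporters can lose light above roughly 50 µM, and that limit may be lower without PRDX1. The cause is uncertain, but peroxide could oxidize luciferase or drain NAD and the ATP that firefly luciferase needs, even with cell counts unchanged. Measure both and test a nonbinding reporter (R163A for RNF146 WWE) or intact luciferase in parallel. Dimming there indicates interference.
2. The peak comes earlier and you're missing it. Read every two minutes for an hour, at your usual dose and at three- and tenfold lower doses.
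3. PARP1 activation really is impaired. This becomes plausible if PAR stays low across doses and times despite preserved NAD.

First, titrate peroxide in knockdown and scrambled cells in twofold steps from about 3 to 200 µM. If you're overshooting, a lower dose should restore the response. Then run a PAR blot at 0, 5, 15 and 30 minutes after your usual dose, with PARP and PARG inhibitors in the lysis buffer. Strong PAR with weak light points to the readout, while weak PAR supports real biology only if scrambled cells give a clear signal. Probe for PARP1 and the reporter too, since extra reporter could explain the basal rise.

If 1 µM olaparib closes the basal gap and reporter levels match, go on to γH2AX staining and rescue with siRNA-resistant PRDX1.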